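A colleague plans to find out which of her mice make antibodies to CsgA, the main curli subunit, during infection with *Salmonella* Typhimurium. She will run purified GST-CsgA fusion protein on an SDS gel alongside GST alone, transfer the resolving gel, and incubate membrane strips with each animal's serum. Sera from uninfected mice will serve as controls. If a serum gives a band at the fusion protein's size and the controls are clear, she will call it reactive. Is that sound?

Yes. Reading only the expected band becomes risky when curli fibers must be extracted from gut tissue. In colon from mice with this infection, one formic acid treatment leaves anti-curli signal in the well, which is why tissue work calls for three acid rounds and transfer of the wells.

Her antigen, however, is a fusion protein that enters the gel, and the mice supply only antibodies. Nothing has to be recovered from tissue, so antibody binding will show up where the fusion migrates. She should run the screen as planned and score that band.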